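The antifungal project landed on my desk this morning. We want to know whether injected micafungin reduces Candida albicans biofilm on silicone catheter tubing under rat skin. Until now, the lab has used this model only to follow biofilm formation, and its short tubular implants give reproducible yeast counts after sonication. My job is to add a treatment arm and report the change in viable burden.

Reproducible growth tells me that yeast thrive in these implants. For treatment, I also need the drug to arrive where they live. No blood passes through a tube lying under the skin, and its ends become stopped with host tissue and inflammatory cells. Yeast inside might survive simply because they see little micafungin, making treated rats resemble controls.

That means two changes for every animal. I'll divide the silicone lengthwise into troughs before adding yeast, and I'll seat each trough hollow side down, directly on the tissue beneath. I must check that they stay that way as I close, then note their position and any plugging at recovery.

I'm borrowing this reasoning from limited antibacterial evidence, and micafungin may get into an unopened tube well enough. I'll check by piloting troughs alongside tubes, each with its own vehicle control, and comparing log reductions with one mean per rat.

Whatever happens, my conclusion from the troughs will concern biofilm in contact with tissue. Clearing a closed device is a separate question.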